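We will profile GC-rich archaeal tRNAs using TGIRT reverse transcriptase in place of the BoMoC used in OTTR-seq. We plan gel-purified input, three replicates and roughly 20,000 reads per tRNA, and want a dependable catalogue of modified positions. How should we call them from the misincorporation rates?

You're seeking a few unusual cases among many ordinary ones, where even infrequent errors can dominate the hits. Malaria knockout screens suffer this when dispensable genes repeatedly resist disruption for technical reasons and get labelled essential.

Consistently miscopied sites could similarly enlarge your catalogue. With BoMoC, apparently unmodified G and C often exceed 5% and pass base-specific significance tests. For your enzyme, treat that as a suspicion.

Choose a cutoff for each reference base. Start above 10% for G/C and 5% for A/U, with adjusted p below 0.05 against each base's background. Plot rates by base, separating known modifications from other sites, and recalibrate so that little background passes. Keep weaker significant sites as moderate-confidence candidates.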